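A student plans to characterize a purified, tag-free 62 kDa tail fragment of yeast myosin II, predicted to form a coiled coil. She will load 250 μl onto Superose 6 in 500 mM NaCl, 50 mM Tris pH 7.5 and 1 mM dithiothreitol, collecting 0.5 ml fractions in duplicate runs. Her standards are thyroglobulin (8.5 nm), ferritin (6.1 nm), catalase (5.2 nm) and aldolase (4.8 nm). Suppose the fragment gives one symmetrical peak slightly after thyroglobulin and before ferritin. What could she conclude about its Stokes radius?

A long coiled coil behaves like a much heavier globular protein, so it is worth asking whether the fragment and thyroglobulin could both be crowded against the void volume. That would require an exclusion limit near thyroglobulin's 670 kDa, but Superose 6 fractionates globular proteins up to about 5 MDa. Both should be well inside the resolving range, and the fragment elutes after thyroglobulin anyway.

The buffer and matrix could also affect its behaviour. Myosin tails can assemble at low ionic strength, but 500 mM NaCl suppresses both this and ionic sticking to the agarose, while generally leaving the coiled coil intact. Dithiothreitol limits stray disulfides and, at 1 mM, is unlikely to shift the folded standards appreciably. One symmetrical peak gives no hint of serious adsorption or mixed assemblies.

Finally, rods can enter pores end-on and elute somewhat later than spheres with the same friction. That justifies calling the radius apparent, but it could only mean that the fragment is even larger than it looks.

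She can conclude that the apparent Stokes radius lies between 6.1 and 8.5 nm, probably around 8 nm given its position close to thyroglobulin. She should interpolate from the standards' elution volumes, using the UV trace or peak centroid because 0.5 ml fractions are fairly coarse. This far exceeds the roughly 3.4 nm expected for a globular 62 kDa monomer and is consistent with an elongated coiled coil, although establishing that it is a dimer would take sedimentation or multi-angle light scattering.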